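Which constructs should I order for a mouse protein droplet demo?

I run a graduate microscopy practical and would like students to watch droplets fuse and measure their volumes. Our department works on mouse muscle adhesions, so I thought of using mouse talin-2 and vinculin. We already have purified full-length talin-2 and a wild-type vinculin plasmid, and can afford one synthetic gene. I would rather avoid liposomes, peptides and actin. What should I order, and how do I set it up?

Best answer: Spend the money on full-length vinculin with both of its head–tail contacts disrupted. In human numbering, that means N773A and E775A in the head, plus K944Q, R945Q and K1061Q in the tail. Align the mouse protein to confirm the corresponding positions. The recipe is for human vinculin, so treat the mouse version as untested and rehearse before class.

You may be tempted by a ready-made "active" N773A/E775A plasmid. It leaves the second contact intact, and your talin is itself autoinhibited, so your students would probably stare at an empty field. The small talin-binding D1 fragment is another false economy. It makes no droplets, probably because attaching to talin is not enough to join its dimers together.

Here is how I would rehearse:

1. Express the fivefold mutant in bacteria with a C-terminal SNAP–His tag, then purify and label it. Check that your talin retains its dimerisation domain.
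2. Make a buffer of 10 mM imidazole at pH 7.5, 50 mM KCl, 1 mM MgCl2, 1 mM EGTA, 0.2 mM ATP, 1 mM DTT, 0.25% methylcellulose (4000 cP) and an oxygen scavenger.
3. Mix the proteins together first, then dilute them into it. Allow for the salt in their storage buffers, which can suppress droplets.
4. Start with equal concentrations spanning 1 to 6 µM. Wait an hour at room temperature, measure total droplet volume and pick a dependable condition.
5. Check that the spheres fuse and recover from bleaching. Stagger the class preparations so that everyone gets equally aged samples, since older droplets recover more slowly.
6. Use your wild-type vinculin as a negative control. If you can, also add A50I to the fivefold mutant, which should eliminate droplets by blocking talin binding. Dimerisation-deficient talin should give very few.

Stick to this low-salt, crowded buffer initially, because the requirements may change elsewhere. If the rehearsal fails, recheck all five substitutions before reaching for more methylcellulose.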